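When cells must help to generate a signal, a treatment can change the reading by interfering with that help.

Senescent cells, which have stopped dividing, are commonly recognised by a stain for a lysosomal enzyme. A day with the lysosome inhibitor bafilomycin can almost erase that stain a week later, probably through lasting disruption of the enzyme. The cells seem to have vanished, although they remain enlarged and otherwise look senescent.

Similarly, walking is used to judge nerve survival after spinal injury. Mice without alpha-synuclein can keep more fibres yet walk worse, probably because the surviving circuits get too little dopamine drive. In both cases, something between the biology and the score seems to falter.

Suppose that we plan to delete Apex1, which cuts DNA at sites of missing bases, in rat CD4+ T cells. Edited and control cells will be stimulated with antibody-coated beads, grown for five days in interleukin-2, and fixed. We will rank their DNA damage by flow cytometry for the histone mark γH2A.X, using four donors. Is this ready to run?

Not yet, because this score also has an intermediary. Like the lysosomal enzyme or the dopamine supply, kinase signalling must work for anything to register. It responds to breaks and stressed replication forks, whereas a missing base leaves the strand intact until it is cut. Removing the cutter could therefore make damaged cells look protected.

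In mice, healthy dividing T cells stain strongly, and Apex1 loss can dim them while abasic sites and apoptosis increase. Less cutting, less division and selective death probably contribute. Laboratories report mixed results, and in rats this is only a suspicion.

Check it by including resting and activated controls and comparing cells matched for division number and DNA content. Provisionally expect controls to be brighter, and read γH2A.X as replication and repair signalling. Rank damage with an aldehyde-reactive probe, which labels abasic sites in extracted DNA, and measure apoptosis with annexin V.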